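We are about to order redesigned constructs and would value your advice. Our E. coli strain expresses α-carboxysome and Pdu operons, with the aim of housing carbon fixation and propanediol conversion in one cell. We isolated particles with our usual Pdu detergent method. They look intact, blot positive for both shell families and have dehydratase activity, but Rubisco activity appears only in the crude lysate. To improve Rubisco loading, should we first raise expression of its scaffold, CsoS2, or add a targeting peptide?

Your measurements come from whichever particles the purification recovers, and the Pdu method can leave Rubisco-filled carboxysomes behind despite their similar size. Shell proteins mix between the types, so your blot does not show that carboxysomes were collected. Rubisco loading may already be fine, so hold the order.

Grow a fresh culture and halve it before breaking the cells. Repeat your Pdu method on one half. Give the other the standard carboxysome treatment: sonicate with CelLytic B, clarify at 12,000 × g, pellet at 47,000 × g, and spin through 10–50% sucrose at 105,000 × g for 30 minutes. Do not merge the methods, since nobody knows what makes them selective.

Test both products for Rubisco, dehydratase, both shell families and intact particles. Include single-operon strains in both procedures, because selectivity needs confirming in E. coli.

If Rubisco accompanies intact gradient particles, its earlier absence is no reason to redesign. If it is missing again, trace it through the discarded fractions and image tagged cargoes in cells. Revisit the constructs if those checks point to free enzyme.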